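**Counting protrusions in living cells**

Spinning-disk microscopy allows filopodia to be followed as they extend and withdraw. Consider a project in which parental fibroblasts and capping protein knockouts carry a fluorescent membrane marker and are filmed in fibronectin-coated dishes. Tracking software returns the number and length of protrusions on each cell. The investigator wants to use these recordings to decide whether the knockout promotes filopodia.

The number of filopodia a cell displays depends on its attachment as well as its genotype. On fibronectin, fibroblasts without capping protein can develop heavy stress fibers and roughly double their focal adhesions while gaining no filopodia. On bare glass or poly-L-lysine they attach poorly and can produce many. Strong adhesion is thought to raise membrane tension and resist protrusion, though this remains a hypothesis. No camera can record a suppressed structure, so the essential step is to vary the surface.

Prepare three sets of dishes. Leave one bare, treat one with 0.01% poly-L-lysine for 30 minutes and rinse with water, and coat one with 20 µg/mL fibronectin for an hour. The first two provide the main test. Seed parental cells and at least two independent knockout clones sparsely in each set, because normal cells also change with the substrate. Use the same serum throughout, as deposited matrix makes glass more adhesive.

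Inspect pilot dishes at 3, 6 and 18 hours, and record at the earliest point when every line is attached and parental spreading has leveled off. These times and the poly-L-lysine recipe may need adjustment.

Collect stacks so that raised filopodia are included. Count projections that grow outward, excluding fibers left by a retreating edge, and measure them from edge to tip. Find the knockout minus parental difference in each type of dish, then compare the differences. An excess on weak surfaces that disappears on fibronectin indicates masking.

Afterward, fix gently in prewarmed 4% paraformaldehyde for 20 minutes and label with phalloidin and a vinculin antibody, avoiding saturation in the actin-rich knockouts. Dense fibers and large adhesions in cells with few filopodia support the interpretation.

Attach the substrate to every claim. The size of the increase is poorly characterized, and masking is not universal, since knockout melanoma cells make abundant filopodia on laminin.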